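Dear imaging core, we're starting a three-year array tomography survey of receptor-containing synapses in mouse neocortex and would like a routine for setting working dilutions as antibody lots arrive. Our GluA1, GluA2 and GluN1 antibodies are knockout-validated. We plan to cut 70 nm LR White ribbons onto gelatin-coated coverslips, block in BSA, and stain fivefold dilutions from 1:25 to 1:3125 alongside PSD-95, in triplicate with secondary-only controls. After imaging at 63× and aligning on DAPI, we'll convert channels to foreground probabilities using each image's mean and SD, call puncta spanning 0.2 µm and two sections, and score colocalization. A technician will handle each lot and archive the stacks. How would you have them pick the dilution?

I'll start with what an antibody meets on a 70 nm section. It can reach only the few epitopes exposed at the resin surface. When dilute, it marks mainly the richest synapses. When concentrated, it finds the weaker ones but also sticks elsewhere. Knockout validation supports its identity, but doesn't tell me where that balance lies for a new lot on LR White.

Could the technician simply maximize the fraction of receptor puncta touching PSD-95? I doubt it, because a few bright survivors at 1:3125 could score beautifully while most receptor-containing synapses go undetected. Maximizing puncta count has the opposite weakness. Scaling each image to its own mean and SD also stretches a nearly blank image, so faint background can become foreground. The two-section rule removes much random speckle, and the secondary-only controls will expose some of the rest, but neither measures chance overlap from a sticky primary.

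I'm less worried about gelatin, BSA and DAPI alignment, which suit these ribbons. The size rule will miss some tiny synapses, but is reasonable for comparing dilutions. Fivefold steps are coarse, though adequate if neighboring dilutions agree. Over three years, however, differences in fixation, ribbon age or PSD-95 staining could masquerade as a change in the receptor antibody.

I would keep your staining and have the technician plot the density of receptor-positive PSD-95 puncta, subtracting the overlap found after shifting one channel sideways. They should choose the most dilute condition retaining roughly 90% of the best corrected density, provided raw punctum intensity clearly exceeds secondary-only background and unpaired puncta aren't climbing steeply. As the one added precaution, I would run the outgoing lot alongside on freshly cut ribbons from one reference block, referring any mismatch or missing plateau to us. I'm fairly confident this limits the risk of sensitivity drifting between lots, though the 90% figure is a judgment.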